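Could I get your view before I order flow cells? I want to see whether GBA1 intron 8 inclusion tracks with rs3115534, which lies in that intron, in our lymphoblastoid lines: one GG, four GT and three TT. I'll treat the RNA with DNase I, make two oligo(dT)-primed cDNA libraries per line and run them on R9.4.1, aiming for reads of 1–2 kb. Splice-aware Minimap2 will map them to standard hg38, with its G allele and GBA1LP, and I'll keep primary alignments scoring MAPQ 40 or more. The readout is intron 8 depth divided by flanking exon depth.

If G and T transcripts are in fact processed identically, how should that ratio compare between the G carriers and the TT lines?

It should be about the same in the G carriers and the TT lines, apart from sampling noise and ordinary variation between lines.

The thing I'd wonder about is the pseudogene. Could a T read, mismatching the reference G, be sent to GBA1LP or fall below your MAPQ cutoff, lowering intron 8 depth in the TT lines? That would need the variant to supply much of the evidence for placing the read, as it might with short reads. But the two loci are roughly 96% identical, and even across their more similar 3′ portions, a 1–2 kb read should cover a few dozen distinguishing positions. Reads reaching intron 8 from the poly(A) tail also cross exon 9, where the pseudogene has a 55-base deletion. One base barely shifts that balance, even with R9.4.1 errors.

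Oligo(dT) priming will favour the 3′ end and capture some incompletely spliced RNA, so the ratio needn't be zero, but both groups share those effects. I'd order the flow cells with the mapping plan as it stands.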